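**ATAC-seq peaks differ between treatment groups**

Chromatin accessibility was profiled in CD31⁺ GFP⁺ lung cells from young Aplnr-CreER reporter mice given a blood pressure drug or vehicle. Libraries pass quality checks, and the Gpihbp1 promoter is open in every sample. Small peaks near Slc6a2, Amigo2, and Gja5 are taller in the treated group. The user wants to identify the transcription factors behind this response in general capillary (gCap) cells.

Going straight to motif analysis could credit gCap cells with chromatin that came from veins and arteries. Slc6a2 and Amigo2 are venous genes, and Gja5 is arterial. At sites closed in capillaries, a few extra cells from those vessels can noticeably raise a peak.

**Likely cause:** The driver also labels non-capillary endothelium, amounting to roughly 4% of labeled cells in sections. Very small vessels may escape that count, and it does not measure what a sorter delivers. An open Gpihbp1 promoter is expected in labeled venules as well.

**Remedy:** Label the existing libraries gCap-enriched, then test their composition.

1. Stain fresh preparations from both groups for CD157 and Kit, including fluorescence-minus-one controls.
2. Collect the original population, a trial CD157⁻ Kit-high subset, and the excluded cells.
3. Accept this unproven gate only if Slc6a2, Amigo2, and Gja5 RNA is depleted from the subset while Aplnr persists.
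4. Repeat ATAC-seq on the validated fraction.

If gating is inconclusive, use single-cell accessibility profiles to see whether the peaks change within gCap cells themselves.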